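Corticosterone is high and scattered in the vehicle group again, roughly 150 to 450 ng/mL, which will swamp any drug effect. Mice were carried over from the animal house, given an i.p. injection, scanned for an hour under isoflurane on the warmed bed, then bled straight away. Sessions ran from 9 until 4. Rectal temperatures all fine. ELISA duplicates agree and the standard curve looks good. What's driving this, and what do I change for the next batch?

The procedure itself is the likeliest driver. Transport, injection and an hour of isoflurane all raise corticosterone, so you are measuring a stress response. Time of day probably adds scatter, since levels climb towards lights-off. The assay is an unlikely culprit.

First plot your existing values against clock time and order of removal from the cage. Then, for the next batch:

- Take the hormone sample on a separate day without scanning, at the same interval after dosing. Use a tail nick within two to three minutes of touching the cage.
- Sample within a fixed two-hour window early in the light phase, with treatments balanced across times and days.
- Move mice to a nearby holding room the day before, or allow at least two quiet hours, away from scanner noise and bleeding.
- Habituate them to tunnel handling and the injection hold for a week.
- Balance sex and cage order across groups, and watch for fighting males.

To find the main contributor, compare four or five mice each after no disturbance, transport plus injection, and the full procedure, all at the same hour. Undisturbed morning values should usually be below about 50 to 100 ng/mL.

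If blood must come from the scan, fix the anesthetic duration and injection-to-bleed interval, analyze log values with clock time as a covariate, and interpret the result as an effect on stress-evoked corticosterone.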